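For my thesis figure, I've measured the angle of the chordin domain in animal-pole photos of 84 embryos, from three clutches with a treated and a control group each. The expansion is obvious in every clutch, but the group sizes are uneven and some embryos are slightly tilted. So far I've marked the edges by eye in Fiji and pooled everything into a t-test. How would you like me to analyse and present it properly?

Keep the angle as your measurement, but analyse it with clutch as the replicate. Siblings treated in one dish aren't independent, so pooling all 84 overstates your precision.

1. Set a rule for tilt, such as requiring a near-circular margin concentric with the yolk outline. Apply it with the filenames blinded, and report the exclusions per group. Check that stages match too, since the domain changes during gastrulation.

2. Remeasure blind. Fit a circle to the margin in Fiji and use its centre as the vertex of the angle. Marking edges by eye is fine if they're crisp, ideally with a colleague repeating about 20 to check agreement. If they fade gradually, take an intensity profile around the margin and use the width at half maximum above background. Fiji's angle tool stops at 180°, so subtract its reading from 360° for wider domains.

3. Calculate the treated and control means for each clutch, and run a paired t-test on those three pairs. Uneven group sizes are no problem here. A mixed model is an alternative, provided it lets the treatment effect vary by clutch, but adds little with only three.

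4. Report the mean expansion in degrees with its 95% confidence interval, plus the three individual differences. With two degrees of freedom, even a consistent effect can miss significance. If you need a tighter estimate, plan two or three more clutches, which will help more than extra embryos per clutch.

5. Plot every embryo as a small dot coloured by clutch, with the clutch means as larger symbols joined between control and treated. Alongside, show an embryo near the median of each group, with dorsal oriented the same way, the angle drawn on and a scale bar.

In the legend, give the stage, the embryo numbers for each group and clutch, and the test, stating that n is three clutches. You shouldn't need new photographs unless the tilt rule leaves a group very thin.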